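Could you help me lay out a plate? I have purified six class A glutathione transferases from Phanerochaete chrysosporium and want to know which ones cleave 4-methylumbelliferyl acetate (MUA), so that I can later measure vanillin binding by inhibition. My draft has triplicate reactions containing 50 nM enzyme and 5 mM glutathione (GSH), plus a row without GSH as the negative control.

Make that control row a second assay. These enzymes can cleave MUA slowly on their own. GSH accelerates some isoforms but leaves others undetectable, so your draft could discard useful proteins.

Raise the enzyme to 2 µM, since GSH-free turnover takes minutes per cycle and 50 nM could look dead. Use 200 µM MUA in 200 µL of 30 mM Tris-HCl, pH 8.0, with and without 5 mM GSH. Each condition needs its own enzyme-free blank, because GSH also cleaves MUA. Read every minute for an hour (excitation 355 nm, emission 460 nm), and accept any isoform whose initial slope clearly exceeds its blank in either condition.

Test a mock purification for host esterase, and confirm that product exceeds the enzyme concentration.

Measure vanillin inhibition without GSH, varying both MUA and vanillin, and compare competitive and noncompetitive fits. Check for quenching against product standards.

Suppressed isoforms are good candidates, because their MUA and GSH sites probably overlap. That is only inferred from kinetics, so titrate GSH to confirm that the suppression is real.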